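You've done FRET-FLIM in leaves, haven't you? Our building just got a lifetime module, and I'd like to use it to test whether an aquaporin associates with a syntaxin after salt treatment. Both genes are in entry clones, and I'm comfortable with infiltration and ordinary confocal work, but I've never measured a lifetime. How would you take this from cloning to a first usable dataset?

I haven't, as I don't do bench work, but I'd start with mEGFP on the aquaporin as donor and mCherry on the syntaxin's N terminus, leaving its membrane anchor free. Both aquaporin ends are cytosolic, so try each, checking your entry clones' stop codons. Use UBQ10 vectors, or a 2in1 FRET vector if coexpression proves uneven, though that needs different entry clones.

Infiltrate benthamiana at OD600 0.2 per strain and image after two to three days. Include donor alone, donor with an unrelated mCherry protein in the same membrane, and a GFP-mCherry tandem as the positive.

Spend the first session on donor alone and the tandem, with the facility helping you measure the instrument response. Assuming photon counting, excite near 485 nm at 40 MHz and collect at 500 to 550 nm. Keep counts below about 1% of the pulse rate unless the electronics allow more, and gather roughly 1,000 photons per binned pixel. Select membrane away from chloroplasts, whose short lifetime mimics FRET. Expect around 2.4 to 2.6 ns for donor alone.

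Then compare mock with 150 mM NaCl at a fixed time, say 30 minutes. Treat the controls too, since salt can shift lifetime and localization. Collect about 20 cells per condition in each of three independent infiltrations, at similar acceptor brightness. A reproducible drop of 0.1 to 0.2 ns beyond the negative control supports association.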